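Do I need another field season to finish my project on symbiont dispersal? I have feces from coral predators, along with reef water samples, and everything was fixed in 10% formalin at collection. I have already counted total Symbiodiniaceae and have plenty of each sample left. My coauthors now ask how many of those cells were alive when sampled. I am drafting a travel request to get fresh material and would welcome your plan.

Hold the request until you have tried trypan blue on what remains. Fixation does not necessarily erase the difference you need. In 10% formalin, Symbiodiniaceae that were living reportedly retain their ability to exclude this dye for a short time, and those already dead take it up. Simply recounting intact cells would probably exaggerate the living share.

Start with a culture or fresh host tissue. Heat-kill part of the symbionts, then fix killed cells, healthy cells and known blends, matching your storage time as closely as possible. This matters because the evidence is slim and cannot be assumed to cover long storage. Proceed if the blends return their expected proportions, and fall back on intactness if adjustments cannot separate the controls.

For both controls and samples, homogenize briefly in a hood, sieve through 120 µm and then 20 µm mesh, and expose the filtrate to 0.16% dye for five minutes. Over eight hemocytometer counts, record golden-brown and blue symbionts. Brown divided by their sum estimates the fraction alive at fixation.

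You would still need fresh material if your coauthors want proof of growth.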